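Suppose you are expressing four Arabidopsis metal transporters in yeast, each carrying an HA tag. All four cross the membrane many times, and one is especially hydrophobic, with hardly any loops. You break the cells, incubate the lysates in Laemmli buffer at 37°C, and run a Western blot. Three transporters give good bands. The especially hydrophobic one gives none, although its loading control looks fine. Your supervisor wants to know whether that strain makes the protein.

Most people would pick another transformant or change the promoter. Before you do either, change the sample temperature. We use 37°C to avoid boiling, but even that can erase the band of a very hydrophobic protein, probably through aggregation. The other three transporters and the loading control cannot tell you how this protein behaves.

Start with a fresh pellet, because the damage may be irreversible. Break the cells and digest with DNase I before adding SDS, so the lysate is not viscous. Add an equal volume of room-temperature 2× Laemmli buffer, for final concentrations of 2% SDS and 5% β-mercaptoethanol. Now split it. Give one half about 45 minutes on the bench and the other the same time at 37°C. Load equal amounts beside identically treated untagged yeast, take a long exposure, and keep whichever condition gives the clearest specific band.

The evidence for this rescue is thin, so let those paired lanes decide for each protein. Until then, call expression unconfirmed. Next time, put the room-temperature aliquot on your first blot.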